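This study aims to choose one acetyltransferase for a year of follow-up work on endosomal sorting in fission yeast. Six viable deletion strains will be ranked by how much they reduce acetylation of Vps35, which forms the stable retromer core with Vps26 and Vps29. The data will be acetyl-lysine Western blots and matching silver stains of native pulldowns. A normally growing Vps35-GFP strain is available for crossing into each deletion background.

**Strains.** The ranking will use untagged Vps35 recovered through a tagged partner. Tagging Vps35 itself could suppress its baseline acetylation despite normal growth, making loss of the responsible enzyme appear to have no effect. Substituting a short epitope would not remove that risk.

**Qualification.** We will choose Vps26-GFP or Vps29-GFP according to Vps35 recovery after washing and observed band separation. Mass spectrometry will confirm the Vps35 band.

**Endpoint.** Each eluate will supply a silver stain and blots with two independent acetyl-lysine antibodies. For each antibody, R equals the Vps35 acetyl signal divided by Vps35 recovered. Candidates will be ranked by R(deletion)/R(parent) across independent cultures, lowest first. No ranking will be made without a clear parental signal, and blank bait bands will not be interpreted.

**Limits.** Suppression by a tag is known qualitatively for budding yeast Shs1 and may not apply to Vps35. The bait's tag may also have effects, so the leading candidate will be retested with another bait. Vps35-GFP will enter follow-up work only if its R matches that of untagged Vps35.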